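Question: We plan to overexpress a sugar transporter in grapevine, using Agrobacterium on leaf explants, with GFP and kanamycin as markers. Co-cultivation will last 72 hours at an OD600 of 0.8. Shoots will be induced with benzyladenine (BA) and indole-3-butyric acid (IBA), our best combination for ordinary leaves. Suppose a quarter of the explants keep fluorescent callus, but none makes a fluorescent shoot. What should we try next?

Best answer: Look for the step that was validated on something other than what you will feed into it. Such a step tends to escape troubleshooting because its record is so good, yet the record only covers the original material.

For you, that is shoot induction. Lasting fluorescence would show that DNA is getting in, whereas your hormones have only proved themselves on leaves spared both bacteria and antibiotic. Grapevine can regenerate freely in that state and give no transgenic shoots on the same medium. The reason is unknown. If you blamed delivery and infected harder, you would risk more necrosis with the blockage still in place.

Screen the medium again, this time on inoculated explants under selection, and include a different auxin. Raising IBA can achieve nothing in a cultivar that responds to indole-3-acetic acid (IAA). Test each at 0.1–0.5 mg/L in 0.1 increments, since wider spacing could jump over the response, against BA at 1.5, 2.0, 2.5 and 3.0 mg/L. If leaves are scarce, cluster around 2.5 BA with 0.4 IAA, a tentative optimum from a single cultivar. Allow about 150 explants per combination, keep them on it from preculture through shoot formation, and choose by independent fluorescent shoots per explant inoculated.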